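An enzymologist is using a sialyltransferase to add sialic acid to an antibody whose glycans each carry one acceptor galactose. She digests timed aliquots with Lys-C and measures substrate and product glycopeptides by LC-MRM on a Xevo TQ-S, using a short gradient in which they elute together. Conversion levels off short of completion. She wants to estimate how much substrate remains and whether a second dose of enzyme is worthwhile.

A quick reading of the plateau would count product broken in the ion source as unreacted substrate. Let true conversion be x, and let a fraction F of product ions lose sialic acid. Assuming equal responses, product signal is proportional to x(1 − F), and substrate signal to 1 − x + xF. These sum to one, so apparent conversion is x(1 − F). Even a finished reaction therefore plateaus at 1 − F.

Pure product has x = 1. Injecting it gives F = D/(D + P), where D and P are the coeluting areas in the substrate and product channels.

If the loss arises during spraying and drying, F need not depend on cone voltage. A flat cone ramp then shows only that F is constant, whatever its size. The settings to change are desolvation temperature, desolvation gas flow and, secondarily, capillary voltage. Cross them factorially around 400 °C, 400 L/h and 3 kV, replicate the center, and minimize F while preserving adequate P. Support for this pattern is narrow, so screen cone and offset too. Remeasure the aliquots before adding enzyme.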